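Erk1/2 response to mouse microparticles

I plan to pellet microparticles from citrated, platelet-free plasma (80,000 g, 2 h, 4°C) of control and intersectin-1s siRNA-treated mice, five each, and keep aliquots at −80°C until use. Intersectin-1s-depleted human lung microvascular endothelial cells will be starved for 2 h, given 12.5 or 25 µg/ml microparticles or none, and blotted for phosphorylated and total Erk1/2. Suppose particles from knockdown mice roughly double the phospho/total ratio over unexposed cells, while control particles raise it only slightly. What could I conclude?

I'll start with the spin, because 80,000 g for two hours also collects exosomes, protein aggregates and some lipoproteins. If knockdown changes plasma composition, these could contribute, so I can't assign all the activity to microparticles. Washing the pellet would remove most trapped soluble factors and citrate.

Could the injected siRNA or its carrier come along too? It would have to persist in blood, pellet and remain active after dilution. That seems unlikely to explain a doubling, and mice given scrambled siRNA in the same carrier would account for it.

Freezing can rupture vesicles and fragment residual platelets, but my plasma is platelet-free and both groups are stored alike. The weak response to control particles argues against storage, citrate or simply adding protein to starved cells being the main stimulus.

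I could conclude that, per microgram, the circulating particle fraction from knockdown mice stimulates Erk1/2 phosphorylation in these depleted cells more strongly than the control fraction does, provided the direct comparison holds across the five donors per group. That would not yet identify the active cargo, show that the response requires intersectin-1s depletion in the recipients, or establish an effect on survival or proliferation.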